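The isolated mouse muscle preparation is supposed to reveal whether stretch increases protein synthesis. In buffer with glucose and amino acids, growth signalling switches on without a detectable rise in synthesis. Complete medium gives both, possibly through extra nutrients, though nobody knows which.

I also read about pups separated from their mothers and weaned early. On recovery gel alone they are underweight and high in stress hormone, but on moist chow they are nearly normal. The gel's low protein and missing vitamins may explain it. Both diets look sufficient until something better is offered.

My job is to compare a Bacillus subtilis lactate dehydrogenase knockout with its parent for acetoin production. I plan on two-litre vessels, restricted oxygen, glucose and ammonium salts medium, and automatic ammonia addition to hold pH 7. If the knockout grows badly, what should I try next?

I would be asking altered cells to perform on minimal provisions, where underfeeding and incapacity look alike. My medium is the muscle's buffer, with the twist that a strain making less acid also draws less ammonia. I could understate its capacity and start an unnecessary redox engineering project.

In oxygen-limited C. glutamicum, urea can bring a Δldh strain from about half its parent's growth in urea-free CGXII to about level, for reasons still unproven. Bacillus might use urea poorly or have a real redox limit, so this is only a lead. I will test both strains in replicate, with and without 5 g/L filter-sterilised urea, and try extra ammonium and bicarbonate separately. I will shortlist on product per biomass, check absolute titre, and let fed-batch decide if growth recovers.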